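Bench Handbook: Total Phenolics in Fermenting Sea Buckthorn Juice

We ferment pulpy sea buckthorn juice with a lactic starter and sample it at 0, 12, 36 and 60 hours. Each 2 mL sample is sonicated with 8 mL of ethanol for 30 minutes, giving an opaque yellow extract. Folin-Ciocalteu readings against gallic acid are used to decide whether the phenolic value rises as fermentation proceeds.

Always react first and filter last.

1. Vortex before pipetting, because the solids retain reactive material despite sonication.
2. Complete the reaction uncleared. Filtering or hard spinning beforehand can sacrifice around a fifth to a third of the signal, unevenly across time points.
3. Filter through 0.22 μm Nylon 66 to remove scattering, then read promptly at 760 nm.
4. Match handling and timing for samples, standards and blanks so that the calibration applies.
5. Test both orders at 0 and 60 hours, because the loss estimate rests on little evidence.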